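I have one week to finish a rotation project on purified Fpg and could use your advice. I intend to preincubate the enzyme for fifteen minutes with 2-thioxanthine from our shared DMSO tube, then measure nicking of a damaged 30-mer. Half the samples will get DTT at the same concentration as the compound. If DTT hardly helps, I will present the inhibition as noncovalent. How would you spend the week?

Start by testing 0.2 mM compound with and without 1 mM TCEP, added before Fpg, beside solvent and TCEP-only samples. That excess largely prevents inhibition, which comes from a disulfide that arises in DMSO and strips zinc by oxidising the enzyme's finger. Poor DTT rescue fits this chemistry, because equimolar thiols only modestly delay zinc loss at 10 mM compound.

Next, measure zinc release rates with the dye PAR at 500 nm, with and without DTT, and submit the shared tube for LC-MS. Expect released zinc and detectable disulfide, and then build your presentation around oxidation.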